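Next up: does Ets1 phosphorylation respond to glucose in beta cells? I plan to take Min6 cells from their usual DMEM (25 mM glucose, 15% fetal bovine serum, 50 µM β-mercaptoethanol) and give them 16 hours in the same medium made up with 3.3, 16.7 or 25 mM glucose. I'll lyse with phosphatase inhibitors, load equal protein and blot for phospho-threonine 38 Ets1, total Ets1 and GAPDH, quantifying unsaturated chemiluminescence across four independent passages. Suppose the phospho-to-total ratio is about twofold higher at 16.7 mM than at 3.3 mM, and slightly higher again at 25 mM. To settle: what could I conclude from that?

The phospho-to-total ratio, measured in the unsaturated range, separates a change in threonine 38 phosphorylation from a change in Ets1 abundance. A response is also biologically reasonable, since this is an ERK site and glucose activates ERK in beta cells.

One alternative is that the cells are responding to osmolality. Going from 3.3 to 16.7 mM adds about 13 mOsm/kg to a medium of roughly 320–350, or about 4%, and the full range adds under 7%. Osmotic activation of stress kinases is usually produced with additions of around 100 mOsm/kg or more. Glucose also equilibrates quickly across the beta cell membrane, making it a weak effective osmolyte, and 16 hours allows ample time for volume regulation. Moreover, 25 mM is what these cells already live in. Osmotic stress is therefore an unlikely source of a twofold change, and a mannitol control is optional.

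That culture history does affect the wording. The 25 mM group stays at its usual concentration while the others are stepped down, so the experiment compares sustained states and does not show acute induction. The low-glucose cells could in principle be failing, but 3.3 mM in 15% serum is a conventional basal condition, and death or starvation extensive enough to halve the ratio is unlikely overnight, provided the cells remain attached and look healthy.

The result would support the conclusion that Ets1 threonine 38 phosphorylation is glucose-responsive in Min6 cells, being about twofold higher after 16 hours at 16.7 mM than at 3.3 mM. The small further rise at 25 mM is consistent with a response nearing its plateau. Equivalently, lowering glucose from the maintenance level reduces phosphorylation. Whether this runs through glucose metabolism, ERK or secreted insulin, and whether it holds in primary islets, are questions for subsequent experiments.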